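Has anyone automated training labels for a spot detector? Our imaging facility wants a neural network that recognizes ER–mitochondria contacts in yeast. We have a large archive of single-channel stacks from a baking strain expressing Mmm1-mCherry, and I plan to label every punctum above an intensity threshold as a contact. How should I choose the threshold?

No brightness threshold is known to identify contacts. C-terminally tagged Mmm1 also forms puncta away from mitochondria, without its ERMES partners, so your network would learn false labels. Expect these in roughly one in four cells, though your strain's rate needs checking with a mitochondrial marker.

Collect training stacks of endogenously tagged Mdm34 or Mdm12 plus a matrix marker, using 0.2–0.3 µm steps. Label puncta as positive only where they overlap or adjoin mitochondria within a slice, and give the network both channels. Your archive alone can only train an Mmm1 focus detector.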